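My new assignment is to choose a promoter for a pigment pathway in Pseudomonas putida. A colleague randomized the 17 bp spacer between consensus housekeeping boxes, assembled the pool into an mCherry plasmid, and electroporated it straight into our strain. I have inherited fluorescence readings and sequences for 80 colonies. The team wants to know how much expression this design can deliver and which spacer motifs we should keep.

Colonies show only the promoters that cells could live with. With a design this close to optimal, most variants might be missing while my histogram still looks reasonable. A frequent motif could be there because it reduces transcription. Picking more colonies would not recover lethal variants, and weakening translation might not either.

I will rebuild the library beside one with 15 bp spacers and one carrying the random region without boxes. Each gets replicate assemblies, equal DNA and the same batch of cells. My survival estimate is library colonies divided by control colonies, judged against replicate scatter.

Then I will sequence several dozen clones from each. A motif of k specified bases at one position should occur at a frequency of 1/4^k, and the boxless library will reveal any synthesis bias.

The evidence for such losses comes from one E. coli system, so these controls must decide the matter for Pseudomonas. If they match my library, I can analyze it normally. Otherwise, I will call our best promoter the strongest recoverable and test enriched motifs in otherwise random spacers before recommending them.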